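A hurried reader credits every coral embryo in a mesh field container to a neighbouring colony's sperm. But hermaphroditic corals may fertilise themselves, even when sealed controls show nothing, and genotyping is needed to establish the father.

Similarly, sedimented Gag protein is readily counted as non-infectious virus-like particles. Mutants that assemble nothing recognisable can sediment too, probably on membrane debris, so microscopy is needed. Both counts absorb a second contribution and overstate the first.

**Exercise**

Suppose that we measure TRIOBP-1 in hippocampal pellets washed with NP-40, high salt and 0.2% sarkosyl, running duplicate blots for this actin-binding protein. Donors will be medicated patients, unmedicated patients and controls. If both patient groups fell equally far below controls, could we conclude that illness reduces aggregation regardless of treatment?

**Solution**

The band, like the embryo count, does not reveal its origins. Aggregates match the outcrossed embryos and real particles, while functional protein, probably retained on actin, matches the selfed embryos and debris. Both patient groups might simply have less of the latter. Although evidence is limited, this band can halve while aggregates become more common.

Report possible loss of cytoskeleton-bound protein, with aggregation undetermined. Here the contributions must be physically separated, using Triton, 1.6 M sucrose, overnight DNase I in 1 M NaCl, and two 0.5% sarkosyl washes. Verify that actin goes and a known aggregate remains, then score faint bands blind as present or absent and compare proportions.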